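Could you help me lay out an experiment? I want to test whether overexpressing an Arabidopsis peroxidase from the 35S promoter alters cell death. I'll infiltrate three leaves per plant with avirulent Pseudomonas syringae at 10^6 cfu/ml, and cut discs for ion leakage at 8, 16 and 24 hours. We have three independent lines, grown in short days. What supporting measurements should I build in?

Your argument needs one quantity, the excess of enzyme, to stay put while you disturb the system that produces it. Any such excess depends on synthesis, turnover and the level in the control, and a strong stress can shift all three.

Although 35S is called constitutive, its output in infiltrated leaves can go down, go up or stay level within about a day. Nobody knows why this varies between labs, so you'll need to check your own construct. The native gene may also be induced enough to cancel the transcript advantage. Similar leakage curves could then persuade you that the peroxidase is irrelevant, when the plants simply contained similar amounts.

Measure expression in the leaves that supply the discs. At 8, 16 and 24 hours, freeze the remaining infiltrated tissue from wild type and at least two lines. Collect matching mock leaves each time, plus an untreated baseline. Assay both RNA and protein, detecting native and transgenic products together, and normalise to references that you've shown infection leaves unchanged. Compare each infected line with its mock and with infected wild type, and call it an overexpressor only at the times when it exceeds the latter.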